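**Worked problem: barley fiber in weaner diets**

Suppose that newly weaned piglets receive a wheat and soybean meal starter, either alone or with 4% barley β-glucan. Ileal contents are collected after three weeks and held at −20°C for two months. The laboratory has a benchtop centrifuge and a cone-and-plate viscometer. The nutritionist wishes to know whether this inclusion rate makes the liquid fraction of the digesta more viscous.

Most analysts would defrost the tubes in a refrigerator and read the spun liquid directly. Both groups might then appear almost watery, even if the supplement has great thickening power, because cold thawing can leave the effect of β-glucan completely masked.

A sound comparison needs two readings per piglet. Mix the defrosted contents, spin for 10 minutes at 12,000 × g, and divide the liquid between two tubes. Cap one, incubate it at 80°C for 10 minutes, mix it and let it cool. Read both at 20°C and 129 s⁻¹, anticipating increases that can exceed a hundredfold.

Liquid from piglets on the plain starter also becomes about twice as viscous with heat. The correct baseline is therefore the heated plain-starter value, which is subtracted from the heated barley value. Present the unheated figures alongside, and use logarithms for statistical testing.

Heat is thought to disperse aggregates formed during freezing, although direct evidence is lacking. Only comparison with fresh contents can show how closely the recovered viscosity matches that in the piglet.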